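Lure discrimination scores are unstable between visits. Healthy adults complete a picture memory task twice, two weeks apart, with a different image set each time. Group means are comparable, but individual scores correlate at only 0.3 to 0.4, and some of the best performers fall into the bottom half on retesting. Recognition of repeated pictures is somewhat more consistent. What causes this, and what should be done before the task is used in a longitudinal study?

The likeliest cause is measurement noise. Lure discrimination is usually a difference between two proportions from limited trials, and healthy adults span a fairly narrow range, so error reshuffles the rankings. Top scorers then fall back through regression to the mean. Unequal image sets come next, since matching means doesn't guarantee that they rank people alike. Strategy can also change, because returning participants know to expect lures.

To separate these, calculate split-half reliability within each visit, with the Spearman-Brown correction. Values near 0.4 point to noise, whereas values near 0.8 implicate the sets or real changes between visits. Then check for set and order effects, and shifts in response bias.

For noise, aim for around 100 lures per visit, mostly of intermediate difficulty. Match sets on item difficulty and counterbalance their order. Give a full practice session with separate images so that everyone knows about lures before baseline, and keep instructions and time of day constant. Confidence ratings help separate discrimination from bias.

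Pilot the revision in about 50 people, looking for an intraclass correlation of at least 0.7. Doubling the length alone would only raise 0.35 to about 0.5. If it still falls short, average two sessions per time point or use a trial-level mixed model, and restrict conclusions to group change, powered for the reliability you measured.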